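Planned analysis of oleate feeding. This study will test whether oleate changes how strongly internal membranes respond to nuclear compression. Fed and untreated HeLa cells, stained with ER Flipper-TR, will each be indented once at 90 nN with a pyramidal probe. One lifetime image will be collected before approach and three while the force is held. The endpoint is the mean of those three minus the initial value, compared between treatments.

The extra rise in lifetime that pyramids produce in deeply indented HeLa cells comes after the probe is withdrawn. It matters when images taken after retraction are read as recovery. All four of our images precede retraction, and no cell is indented twice, so it cannot enter the endpoint. The ordinary comparison of loaded and resting values therefore applies.

We will fit each image by two-exponential reconvolution, holding the short component fixed within that image, and retain the long lifetime. The ER, nuclear envelope and contact site will have separate masks, since a probe does not load them equally. For each cell and mask, we will average the three values under load and subtract the value before approach. Approach speed and image timing will be identical in both groups.

We will report the difference in this response between fed and untreated cells, with its uncertainty, as an effect on the response to loading. No withdrawal pilot or cylindrical control is needed for that claim, and the study will proceed with the pyramidal probe.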